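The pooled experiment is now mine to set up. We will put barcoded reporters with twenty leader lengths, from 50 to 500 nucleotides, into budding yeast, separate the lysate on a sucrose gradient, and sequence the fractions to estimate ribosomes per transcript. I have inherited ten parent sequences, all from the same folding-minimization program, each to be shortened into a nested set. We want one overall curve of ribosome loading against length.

Avoiding base pairs can enrich C-rich motifs that repress yeast initiation, and their number grows with length. A gradient would register that as a length penalty, and averaging ten parents cannot cancel a bias they share.

I will regenerate the parents with those motifs and upstream start codons forbidden, keep the first 45 nucleotides and start context identical, and shorten only between them, rechecking junctions and pairing. My tentative expectation is that translation roughly halves. If loading falls much further, I will redesign suspect segments at unchanged length before blaming distance.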